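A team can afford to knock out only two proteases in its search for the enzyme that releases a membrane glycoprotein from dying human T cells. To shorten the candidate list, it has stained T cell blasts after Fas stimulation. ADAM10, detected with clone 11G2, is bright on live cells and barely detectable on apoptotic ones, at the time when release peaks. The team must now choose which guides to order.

Apoptotic T cells can lose nearly all 11G2 staining while ADAM10-dependent shedding increases.

**1. Should ADAM10 leave the shortlist?**

No. Exposed phosphatidylserine probably holds the epitope too near the membrane for binding, although this remains inferred.

**2. What would establish how much remains?**

Sort intact live and apoptotic cells, surface-biotinylate equal numbers, and compare streptavidin-captured mature ADAM10 on denaturing blots. Alone, 11G2 reports only epitope accessibility.

**3. What should guide the order?**

Measure glycoprotein release with and without the ADAM10 inhibitor GI254023X. Reduced release justifies the knockout, however dim the staining.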